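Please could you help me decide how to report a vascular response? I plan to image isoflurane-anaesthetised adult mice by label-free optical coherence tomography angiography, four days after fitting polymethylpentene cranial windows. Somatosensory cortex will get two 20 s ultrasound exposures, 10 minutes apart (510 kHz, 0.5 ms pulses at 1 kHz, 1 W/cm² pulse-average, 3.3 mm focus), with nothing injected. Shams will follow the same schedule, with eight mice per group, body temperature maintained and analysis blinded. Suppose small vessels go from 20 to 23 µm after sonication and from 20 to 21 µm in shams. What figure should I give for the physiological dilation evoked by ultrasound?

I'll follow the sound in first. Polymethylpentene transmits it well, and 1 W/cm² corresponds to roughly 0.17 MPa, a mechanical index of about 0.24. With no injected bubbles, cavitation and vessel injury are unlikely. Some energy becomes heat, but the 50% duty cycle leaves 0.5 W/cm², and typical brain absorption gives roughly 0.1–0.2 °C over 20 seconds before any cooling. The window and skull base could add somewhat to that, but I'd want a degree or more before blaming heat for a 10% dilation, and it would dissipate between exposures.

Next comes the vessel, which also responds to isoflurane, gel coupling and recent surgery. Those influences are shared by the shams, whose 1 µm increase estimates the background drift. I must subtract it, since crediting the full 3 µm to ultrasound would overstate the effect by half.

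Then the vessel becomes an image. Angiography detects moving red cells, leaving out the thin plasma layer at the wall, and there is no tracer to leak out and widen the outline. Could faster flow brighten the edges and mimic dilation? It could contribute, particularly in capillaries, but flow in 20 µm vessels generally decorrelates the signal strongly already at usual scan intervals. It would have to move each edge outward by a full micrometre beyond sham to explain everything, which seems less likely than real widening. Optical blur tends to compress proportional changes, and averaging along matched segments can detect shifts smaller than the resolution, so I'd keep the segments and processing fixed.

I would report an ultrasound-evoked dilation of 2 µm, or about 10% of baseline diameter, from a 15% increase after sonication minus 5% in shams. I'd describe it as the sham-corrected change in angiographic diameter under isoflurane, and give its time point and a confidence interval based on the eight mice per group.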